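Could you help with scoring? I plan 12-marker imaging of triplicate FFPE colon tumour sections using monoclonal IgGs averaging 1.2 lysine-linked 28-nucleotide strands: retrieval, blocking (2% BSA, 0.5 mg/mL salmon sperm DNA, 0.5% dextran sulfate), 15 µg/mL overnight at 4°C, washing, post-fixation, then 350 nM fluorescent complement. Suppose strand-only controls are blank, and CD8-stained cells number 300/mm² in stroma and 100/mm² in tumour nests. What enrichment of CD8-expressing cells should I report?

The fluorescence reports wherever the complementary strand is retained, which should be on docking DNA attached to antibody bound to CD8. Autofluorescence or direct sticking of the fluorescent strand could give the same signal, but the blank strand-only controls exclude both at the scoring threshold.

Those controls cannot reveal sticking of the antibody–DNA conjugate itself. Attached DNA can draw antibodies to nuclei and other positively charged material, and post-fixation would lock them there. Here, however, each antibody carries only about one short strand, and the block contains both competitor DNA and dextran sulfate, which suppress that interaction. If CD8 were absent and sticking supplied the signal, the expected picture would be widespread nuclear or diffuse staining, prominent in the crowded tumour nests. Genuine staining gives scattered small cells with bright rims. The error would also have to be substantial: even 20 false cells/mm² in each compartment would only mean that the true ratio was 3.5 instead of 3.

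Signal could also be hidden if lysine coupling or dextran sulfate weakened antibody binding. At 1.2 strands per IgG, most binding sites should be intact, and 15 µg/mL overnight is a generous exposure for an abundant antigen. A uniform loss of detection would also cancel in the ratio. Erasing the difference would require missing two-thirds of the positive cells in nests while finding all those in stroma, which is implausible in a thin, retrieved section where both compartments are directly exposed to the reagents.

The result to report is an approximately threefold enrichment of CD8-expressing cells in stroma relative to tumour nests, at 300 versus 100 cells/mm², with no correction needed. It should be described as a ratio of densities per unit area, and if the triplicate sections come from one block, it describes that tumour.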